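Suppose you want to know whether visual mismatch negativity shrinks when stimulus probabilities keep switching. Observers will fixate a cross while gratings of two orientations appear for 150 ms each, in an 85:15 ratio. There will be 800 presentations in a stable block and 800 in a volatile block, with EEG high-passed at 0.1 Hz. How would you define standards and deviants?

Model answer. The definition fixes how many observations support a contrast between contrasts. Such quantities tend to be small and noisy, so admitting only ideal examples can cost more in precision than it gains in signal.

Here, insisting on five matching gratings beforehand would leave about 53 deviants per block, with slow drift still present. Real shrinkage could go undetected.

With tones and gentle filtering, two predecessors serve this comparison better than five. Vision may need more repetitions to build a prediction, so the benefit needs checking. I would prespecify deviants as orientation changes after at least two identical gratings, giving about 100 per block, and standards as third gratings in a run. I would then repeat the analysis with five. If trial numbers are the limitation, that estimate should be similar in size but less precise.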